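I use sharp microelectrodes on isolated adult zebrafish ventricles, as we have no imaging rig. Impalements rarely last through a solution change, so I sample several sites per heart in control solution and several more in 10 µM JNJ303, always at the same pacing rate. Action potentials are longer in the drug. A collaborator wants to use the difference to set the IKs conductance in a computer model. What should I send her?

Please don't fit a conductance to that difference. Half-blocking zebrafish Kv7.1/KCNE1 takes more than 100 µM JNJ303, so your dose is probably acting elsewhere, whichever instrument records the voltage. The model would give IKs credit for another target's effect.

Begin with the impalements you have. Average about ten beats per site, measure the durations at 25% and 80% repolarization, and subtract to get APD80 − APD25. Combine sites into one value per heart and condition. IKs block should widen this interval. With JNJ303, expect both durations to shift by similar amounts, which places the delay early.

Then superfuse fresh ventricles with 10 µM E4031 for 30 minutes. When durations settle, sample again, add JNJ303 with E4031 still flowing, and resample. Removing IKr makes the cells lean on IKs, so a real blocker should produce a larger percentage prolongation. JNJ303's effect stays about the same.

Scatter between sites could hide a small late effect, so run 100 µM chromanol 293B as a positive control. If JNJ303 fails both checks, send her the traces labeled as a probable off-target response.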